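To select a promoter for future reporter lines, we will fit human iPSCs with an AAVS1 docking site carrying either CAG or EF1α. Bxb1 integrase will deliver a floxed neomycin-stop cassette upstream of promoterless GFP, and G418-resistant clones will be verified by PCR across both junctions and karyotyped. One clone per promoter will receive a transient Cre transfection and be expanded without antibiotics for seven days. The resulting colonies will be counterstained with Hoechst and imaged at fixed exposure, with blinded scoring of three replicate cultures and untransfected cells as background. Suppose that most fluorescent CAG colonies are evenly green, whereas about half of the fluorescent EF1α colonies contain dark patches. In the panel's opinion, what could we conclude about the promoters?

Let's start with what a dark cell could be. It either still carries the stop cassette, or it has lost the cassette and expresses too little GFP to see. Only the second tells us about the promoter.

The first possibility is real, because transient Cre misses some cells, and a colony can grow from a mixed clump or from a founder whose daughters recombine unequally. But we put CAG through the same procedure, with the same lox sites and cassette at the same locus. If mixed founders or late excision made half the colonies patchy, we should see plenty of patchy CAG colonies too, and most are even. Mosaic excision could explain the few CAG exceptions and a similar share of the EF1α ones. To explain the whole gap, it would need a large, consistent difference in Cre delivery or colony formation between the lines, which we have no particular reason to expect.

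Meanwhile, we have a good mechanism for a promoter effect. EF1α can be silenced in pluripotent cells even at AAVS1, while CAG is generally more resistant. G418 previously removed cells that switched the promoter off, and a week without it lets them persist and form patches.

We also have only one clone per promoter, so the replicate cultures can't exclude an epigenetic peculiarity of that clone. Junction PCR and karyotyping make gross defects unlikely, so this mainly limits how far we generalise.

We can conclude that CAG gives more uniform expression in these clones, most likely because EF1α undergoes variegated silencing, and we should choose CAG for the reporter lines. To claim silencing formally, we would confirm excision in dark cells from patchy colonies and check further clones. Stability over long culture or differentiation remains untested.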